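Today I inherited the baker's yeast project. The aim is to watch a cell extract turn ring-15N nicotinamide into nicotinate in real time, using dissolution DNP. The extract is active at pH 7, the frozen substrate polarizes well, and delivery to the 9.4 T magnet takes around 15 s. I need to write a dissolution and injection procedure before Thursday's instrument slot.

My instinct is to dissolve in assay buffer, but neutral solution would lose over 99% of its polarization in the low field along the way. D2O won't prevent that.

So the substrate must travel at pH 12–13. I'll make up 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH in ordinary water, set it to pH 13, and check the pH after a practice dissolution. Compromising at pH 8 would sacrifice lifetime, which keeps rising long past the 3.35 pKa. I need no protective additive or transport magnet, and deuterating the base would probably hurt both T1 and polarization.

The extract needs neutrality, so I'll add pretitrated acid at the spectrometer just before injection. Mixing must be thorough to avoid two peaks, and quick, because a few seconds in the stray field can cost most of the signal.

Base also makes nicotinate, so my stock stays free of it and I'll run an extract-free blank. This approach hasn't worked uniformly across labs, so that blank will also test whether polarization survives here.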